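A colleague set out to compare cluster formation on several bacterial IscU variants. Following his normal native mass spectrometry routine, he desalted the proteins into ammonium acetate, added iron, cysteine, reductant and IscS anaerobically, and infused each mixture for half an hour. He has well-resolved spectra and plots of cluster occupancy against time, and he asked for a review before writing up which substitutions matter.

These curves arise as IscS delivers sulfur to IscU inside the syringe, with the electrospray buffer serving as the reaction medium. Acetate inhibits that process. The desulfurase is roughly fourfold slower in it, although the effect on assembly may differ. Variants could thus appear alike simply because all are waiting for sulfur, and good resolution cannot rule this out.

He should repeat the runs in oxygen-free 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU and 0.2 µM IscS. Compensating with extra enzyme would pile up +32 Da sulfur adducts and obscure the product.

Because formate also slows assembly somewhat, he should first monitor each variant anaerobically at 456 nm, both in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. He should divide absorbance by IscU concentration and path length, take the ratio of initial slopes and see whether the variants keep their order. MS time courses that agree with the formate traces can then be written up as comparisons in that buffer.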